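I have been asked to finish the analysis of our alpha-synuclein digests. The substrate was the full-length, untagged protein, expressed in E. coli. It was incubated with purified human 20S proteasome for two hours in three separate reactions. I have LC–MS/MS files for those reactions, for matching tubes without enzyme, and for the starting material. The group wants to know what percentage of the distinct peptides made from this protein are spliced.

These products arise when the proteasome cuts the chain and either releases a fragment or joins it to another. The usual summary is the number of unique spliced products divided by all unique products. Is there a reason to distrust that here?

It misleads when short synthetic peptides are compared across lengths or used as stand-ins for proteins. Products keeping a substrate end are about half spliced, against roughly 13% of internal ones, so short substrates inflate the share despite offering fewer pairings. Synthesis impurities can also be cut into apparent splice products that enzyme-free controls miss. With such material I would separate the two classes, exclude junctions found in faulty precursors, and confirm key products with a second synthesis.

Our substrate, though, is the whole protein, made in cells. Its ends belong to the very molecule I was asked about, and no chemical synthesis was involved. The ordinary calculation is right, so I will proceed as follows.

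1. I will search all files with the same settings, preferring an ordinary cleavage assignment whenever it explains a spectrum equally well.
2. I will remove peptides present in the starting material or the tubes without enzyme.
3. I will collapse repeated spectra and charge states so that each sequence counts once per reaction, and flag uncertain assignments.
4. I will calculate 100 × S/(S + N) for each reaction, where S and N are the unique spliced and non-spliced counts.
5. I will report the three percentages, their mean and the search criteria, since the level depends on the pipeline.

That gives the group one overall figure for this protein. I will label it as a share of distinct sequences, because it does not tell us how much of the protein became spliced material.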